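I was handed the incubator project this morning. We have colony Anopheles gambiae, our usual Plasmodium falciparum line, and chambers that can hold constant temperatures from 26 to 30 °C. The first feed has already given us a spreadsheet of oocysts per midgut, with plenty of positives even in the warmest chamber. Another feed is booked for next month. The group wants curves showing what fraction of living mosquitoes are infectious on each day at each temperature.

Above all, I need to estimate conversion, the probability that a mosquito with oocysts ever gets sporozoites in its glands, separately at every temperature. Those positive midguts only tell me that parasites established. Nearly all should convert at 26 °C, but conversion collapses above 28 °C, and at 30 °C the spreadsheet could overstate infectiousness about sevenfold. Fast development won't rescue infections that never finish.

So the next feed needs gland dissections. I'll space the chambers one degree apart, count oocysts in a subsample, and then dissect 10–60 mosquitoes per chamber daily until prevalence plateaus. The hottest chambers get the largest samples. Successful infections should be mostly complete by about day 11 at 30 °C, so I'll sample well past that.

My model will be p(t) = O × C × F(t), with O for oocyst prevalence, C for conversion, and F(t) for the share of successful infections completed by day t. For timing I'll use

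F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k].

Here μ and k are the mean and dispersion parameters of the zero-truncated negative binomial oocyst loads, and G is the cumulative gamma distribution of development times. I'll fit midgut and gland data jointly, treating gland positives as binomial with probability p(t). Mortality gets its own analysis.

I'll fit each temperature alone first, then let those estimates guide the pooled curves, perhaps one logit-quadratic for O and another for C. As a check, fitted C should resemble plateau gland prevalence divided by oocyst prevalence. Low values that are still climbing mean delay, whereas a low plateau means failed conversion.

If the group wants numbers sooner, I'll borrow C from matching temperatures and propagate the uncertainty in both O and C. I'll label those numbers provisional, since evidence at 30 °C is thin. Even our final curves will describe only sporozoite presence at constant temperatures, and won't give transmission per bite.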